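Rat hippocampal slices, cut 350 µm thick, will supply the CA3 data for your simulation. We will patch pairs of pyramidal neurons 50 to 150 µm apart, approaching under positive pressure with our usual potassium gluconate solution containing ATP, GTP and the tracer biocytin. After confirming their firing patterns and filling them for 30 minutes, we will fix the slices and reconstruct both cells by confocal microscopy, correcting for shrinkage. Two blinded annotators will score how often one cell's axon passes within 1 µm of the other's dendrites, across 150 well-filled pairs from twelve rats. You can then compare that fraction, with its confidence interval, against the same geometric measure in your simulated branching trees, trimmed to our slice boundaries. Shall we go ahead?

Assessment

Positive pressure expels some internal solution during each approach, exposing nearby tissue to potassium, ATP and biocytin. Potassium briefly depolarizes neighbors, and ATP attracts microglial processes within minutes. The leak ends at sealing, however, and both substances are rapidly cleared. Neither is likely to reroute established axons or dendritic shafts, whose positions determine the score. Stray biocytin can faintly label neighboring cells, but thirty minutes of direct filling gives much stronger labeling, and reconstruction follows processes back to the patched somata.

The tissue also responds to being cut. Spines change and severed axons seal or retract over the following hours. These effects could matter for synapse counts, but substantial new axon growth takes longer than an acute recording, and the measurement here is simple proximity. The much larger effect is the loss of branches that leave the 350 µm slice, and trimming the simulated trees to the same boundaries accounts for that.

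Fixation and imaging introduce some uncertainty around the 1 µm threshold. Shrinkage is already being corrected, and a high-aperture confocal objective resolves roughly 0.25 µm laterally and somewhat under 1 µm axially. A few borderline approaches will be ambiguous, which two blinded annotators can expose through their disagreements. Many close approaches will not be synapses, but the simulation is scored on the same geometric definition, so no inference about connectivity is required.

Sampling sets the remaining limit. With 150 independent pairs and a fraction near one half, the standard error is about 0.04, giving a 95% interval of eight percentage points either way. Pairs from one rat may resemble each other. With about twelve pairs per animal, an illustrative correlation of 0.05 would widen that to roughly ten points, which still allows a useful comparison.

None of these effects is likely to undermine the result, and there is good reason for confidence that the experiment and simulation will measure the same quantity. Yes, the study should go ahead as planned.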